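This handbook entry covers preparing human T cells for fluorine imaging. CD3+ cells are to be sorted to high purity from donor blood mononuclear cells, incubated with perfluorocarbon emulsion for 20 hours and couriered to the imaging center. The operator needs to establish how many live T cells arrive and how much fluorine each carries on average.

1. Record the sort purity as usual, because the starting population determines which checks matter. In unseparated human blood mononuclear cells, overnight perfluorocarbon labeling followed by transport can cut the measured CD11b+CD14+ fraction about tenfold without a matching fall in viability. Work that depends on those monocytes needs a separate count of them. Here the sort removes them before labeling, so that check does not apply.

2. Wash the labeled cells thoroughly, because free emulsion would add fluorine signal that does not belong to cells.

3. Count the cells on arrival and stain an aliquot for viability and CD3. Since nearly all the cells are T cells, overall viability describes the population you care about.

4. Measure a pellet of known cell number by fluorine NMR against a reference of known fluorine content. Divide total fluorine atoms by cell number, because converting image signal into cells requires the mean loading.

5. Release the cells for imaging when their number, viability and loading meet the lab's usual limits.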